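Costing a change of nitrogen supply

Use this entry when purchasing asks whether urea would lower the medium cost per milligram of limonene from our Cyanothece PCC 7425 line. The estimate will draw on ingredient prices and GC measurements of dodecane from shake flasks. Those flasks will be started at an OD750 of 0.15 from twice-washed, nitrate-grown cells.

1. Grow the urea flasks for 72 hours before adding 20% (v/v) dodecane. Adding it at inoculation suppresses growth and limonene recovery, inflating the cost estimate. Greater cell density and adjustment to urea are both plausible reasons why waiting helps.
2. Cover the nitrate controls at once, since their growth is hardly affected.
3. Give 1 mM urea on days 0, 4 and 8, and give controls 2 mM nitrate each time to match the nitrogen. Urea portions larger than 2 mM sacrifice biomass and days of healthy growth.
4. Multiply the limonene concentration in the solvent by the ratio of solvent volume to culture volume. Medium is paid for by the litre, and per-cell figures can conceal weak growth.
5. Divide medium cost per litre by milligrams recovered per litre. Even with the wait, allow for losing half or more of the nitrate yield, whether to lingering solvent effects or to urea itself.
6. Recommend urea only if its cost per milligram, measured with the later overlay, beats that of nitrate.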